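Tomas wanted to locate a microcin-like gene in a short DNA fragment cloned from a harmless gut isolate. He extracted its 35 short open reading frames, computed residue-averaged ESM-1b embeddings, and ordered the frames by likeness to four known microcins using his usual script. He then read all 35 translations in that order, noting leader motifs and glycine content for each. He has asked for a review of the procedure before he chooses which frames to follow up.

Most people would begin by sorting on cosine similarity, q·x/(‖q‖‖x‖), from highest to lowest, as Tomas's script does. That is reasonable for this job.

The concern with cosine arises when a divergent peptide competes with tens of thousands of frames from a whole genome and only the first few hits are read. Unrelated frames can then crowd it out for every query, making an empty shortlist weak evidence of absence. Such searches call for Manhattan or Euclidean distance on unnormalized vectors.

Tomas had 35 frames and examined every one. His ranking only set the reading order, so it could not have hidden a candidate. He can keep it and choose frames on their features, including a 15–18-residue double-glycine-type leader and roughly 12–26% glycine. Those choices remain candidates until tested.

I recommend going ahead without a rerun. Reports on these metrics are limited and inconsistent between groups, and success on a fragment would not validate a genome search. If he ever scales up, he should check that known microcins retrieve one another within the top five against a full genome, with self-hits excluded.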